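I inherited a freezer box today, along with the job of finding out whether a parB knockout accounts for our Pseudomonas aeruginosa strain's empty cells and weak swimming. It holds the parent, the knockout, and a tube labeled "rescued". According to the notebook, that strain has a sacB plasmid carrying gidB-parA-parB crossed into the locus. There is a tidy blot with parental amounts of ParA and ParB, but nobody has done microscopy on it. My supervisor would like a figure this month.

My first thought is to photograph these three strains and be done. But the label rests on a blot, and a parB integrant can have convincing bands while both segregation and motility stay faulty. If mine still made empty cells, I could not tell whether parB was innocent or the construct inadequate. Subtle imbalance might explain such failures, though the evidence is slim and mine could partly recover.

So I need the original locus back as my main test. Fortunately, sacB is already there. I will grow the integrant without selection, plate on sucrose, and screen by PCR and sequencing for loss of vector, duplication and knockout allele.

Then I will grow all four strains in one batch of broth and fix them at the same phase. A thousand cells should expose the knockout's defect, but I want at least 5,000 from the revertant. I also need swim plates, swarm plates, both blots and ParB immunofluorescence.

If the revertant recovers, I can blame the replaced region, remembering that the knockout also depletes ParA. If it does not, I will look for a second mutation.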